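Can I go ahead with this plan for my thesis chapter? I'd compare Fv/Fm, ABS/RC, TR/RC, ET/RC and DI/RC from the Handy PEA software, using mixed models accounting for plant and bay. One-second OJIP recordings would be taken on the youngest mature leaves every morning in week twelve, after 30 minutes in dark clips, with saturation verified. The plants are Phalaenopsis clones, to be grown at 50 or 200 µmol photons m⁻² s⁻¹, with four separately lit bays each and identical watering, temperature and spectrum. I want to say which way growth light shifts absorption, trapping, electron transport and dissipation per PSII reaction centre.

Four separately lit bays per treatment provide real replication, and the mixed model respects repeated readings. Phalaenopsis uses CAM, so its photosynthetic state changes through the day, but consistent morning sampling limits that variation. Dark adaptation and verified saturation support the Fv/Fm comparison.

The other four quantities depend on a model. The software calculates TR/RC from the initial slope of relative variable fluorescence divided by its level at the J step, then derives ABS/RC, ET/RC and DI/RC from that value. This treats PSII units in every leaf as independent, so that fluorescence rises in proportion to the fraction of closed centres.

Real units share excitation to varying degrees. When energy reaching a closed centre can pass to an open neighbour, the early fluorescence rise becomes sigmoidal, and its slope is lower for the same trapping rate. This connectivity depends on antenna size and membrane organisation, both of which can acclimate to a fourfold difference in growth light. The two treatments therefore cannot be assumed to share one conversion from slope to flux.

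If one group has greater connectivity, its four fluxes will all be underestimated relative to those of the other. A modest true difference could disappear or reverse, which matters because direction is the intended conclusion. Clonal material and replication cannot remove a bias that follows treatment, and agreement among the four outputs offers no reassurance because they share the same slope. Reversal is only a risk, but the default output cannot exclude it.

The necessary information is already in the recordings, in the curvature between roughly 50 and 300 microseconds, so no extra plants are needed.

Go ahead with the growth and measurement design, but change the analysis. Export the raw transients, estimate connectivity for each leaf from the early O–J rise, and recalculate the fluxes with the connectivity-corrected initial slope before fitting the mixed models. Where corrected and default contrasts agree, report that direction. Where they disagree, present the corrected estimate with its uncertainty and state that the direction depends on accounting for connectivity.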